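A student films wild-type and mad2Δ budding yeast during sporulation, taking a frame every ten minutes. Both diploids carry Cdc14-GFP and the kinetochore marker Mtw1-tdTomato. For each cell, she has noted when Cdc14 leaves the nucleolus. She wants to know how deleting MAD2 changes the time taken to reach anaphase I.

In mad2Δ and mad1Δ meiosis, unlike mad3Δ, Cdc14 release often precedes kinetochore splitting at metaphase I.

**How does this affect her scoring?** She risks calling anaphase early and overstating the mutant's acceleration.

**What should mark anaphase I?** She should film Rec8-GFP with Mtw1-tdTomato and take the first frame of abrupt, sustained bulk Rec8 loss, ignoring the pericentromeric remnant.

**Which intervals should she report?** She needs kinetochore reclustering (prophase exit) to splitting, and splitting to Rec8 loss. Deleting MAD2 lengthens the first and shortens the second, so their sum alone misleads.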